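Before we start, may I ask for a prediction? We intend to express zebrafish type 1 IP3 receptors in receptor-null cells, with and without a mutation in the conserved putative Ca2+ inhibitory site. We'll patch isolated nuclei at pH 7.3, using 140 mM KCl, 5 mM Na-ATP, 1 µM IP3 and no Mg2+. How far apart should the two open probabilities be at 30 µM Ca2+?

Any prediction depends on where you hold the channel's other controls, and one of yours is far beyond its cellular range. The effect of a mutation isn't a fixed quantity. It can shrink to nothing when a different regulatory site is fully occupied.

With no Mg2+ present, your ATP is largely free and probably saturating. I therefore suspect that you will see little or no gap, and be tempted to decide that fish don't use this site.

I am extrapolating from human IP3R1, where 5 mM ATP lets these mutants close like wild type, and raising IP3 doesn't separate them. At 100 µM ATP, around the EC50, they stay more active at high Ca2+. I can't give you a size for zebrafish.

Check the fish receptor's ATP EC50, and make your first comparison near it, at 100 µM if it resembles the human value. Lower ATP is likely to move inhibition to higher Ca2+, so record a full curve through 30, 100 and 300 µM, with free Ca2+ buffered and measured. Then repeat at 5 mM ATP to see whether any gap closes.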